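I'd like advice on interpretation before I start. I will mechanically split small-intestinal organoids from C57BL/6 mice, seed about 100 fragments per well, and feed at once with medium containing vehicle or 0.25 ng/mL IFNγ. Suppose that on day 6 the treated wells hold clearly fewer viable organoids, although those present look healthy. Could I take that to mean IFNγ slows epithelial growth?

The customary reading treats fewer organoids as less growth, but a count also depends on how many fragments established. Your first feed delivers IFNγ just when this otherwise tolerated dose can reduce establishment, so you could get that result with no slowing at all.

Since your interpretation turns on timing, divide a single passage into twelve wells:

- Give three IFNγ and three vehicle within five minutes.
- Start the other six in normal medium, then give three IFNγ and three vehicle after 90 minutes.

Keep the dose at 0.25 ng/mL, where that wait avoids the loss in cultures like yours. Count the fragments actually seeded, and on day 6 compare viable organoids per fragment with the matching vehicle group.

If both timings lose organoids, try a 24-hour wait and a lower dose. If only immediate treatment does, conclude that the deficit arose during establishment, keep the delay, and judge growth from organoid areas in the delayed wells.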